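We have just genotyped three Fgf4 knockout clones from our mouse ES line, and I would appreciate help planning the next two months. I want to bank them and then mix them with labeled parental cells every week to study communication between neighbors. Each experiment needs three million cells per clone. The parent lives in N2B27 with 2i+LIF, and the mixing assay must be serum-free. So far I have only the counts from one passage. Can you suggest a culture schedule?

Keep the assay serum-free, but put the knockout stocks in serum now. Copying the parental routine looks safe because 2i already suppresses MEK downstream of FGF4. Even so, prolonged culture in that medium can sharply reduce the proliferation of Fgf4-null cells, and one passage of counts could easily miss it.

1. Establish all three clones on fibronectin with 10% fetal bovine serum, 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Make this their permanent maintenance condition. Your main parental stock can stay as it is.

2. Bank each clone as soon as you have enough cells.

3. At every split, divide the yield by the number plated to get F. Dilute by no more than that factor, as serum may only partly close the gap with the parent.

4. Start each experimental batch with at least 3,000,000/F^k cells, where k is the number of passages left. For illustration, threefold growth over each of two passages calls for about 340,000 cells, plus a reserve.

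5. Wash that batch into serum-free 2i+LIF no later than the day before mixing, allowing at least 24 hours. Otherwise, serum factors could overwhelm the signals passing between neighbors. Consider taking the labeled parental cells through the same exposure and withdrawal.

6. Add up log2(F) over successive passages and plot the total against time for every line. Should a knockout curve flatten, grow sister wells with and without serum before concluding that the clone is faulty. Your three clones will help show whether the behavior is shared.

7. If some cultures must avoid serum altogether, keep that period short, split gently, wait longer between passages and budget for far fewer cells. Retain a backup in serum.

The cause is unknown, and the observation comes from one laboratory without reported growth curves. Your records from step 6 should therefore govern the final timetable.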